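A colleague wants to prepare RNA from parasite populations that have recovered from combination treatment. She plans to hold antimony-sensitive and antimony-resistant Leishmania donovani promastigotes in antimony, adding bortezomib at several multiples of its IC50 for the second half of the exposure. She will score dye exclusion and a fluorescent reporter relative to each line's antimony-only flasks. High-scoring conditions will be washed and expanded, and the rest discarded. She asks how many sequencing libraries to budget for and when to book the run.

The budget depends on which cultures recover, and her selection rule could keep the wrong ones. After this sequence, an arrested sensitive line can score close to its control although most cultures fail to regrow within three weeks. The resistant line can show almost nothing viable at two to five times the IC50 and regrow reliably.

Unequal baselines are likely to account for some of this. The resistant control resumes dividing under antimony, so a sliver of it may represent more cells able to regrow, and a few dividing cells can refill a flask. As for the sensitive line's intact cells, they could be permanently unable to divide or simply held back, possibly by leftover bortezomib, with neither reading clearly ahead.

I would revise the plan as follows.

1. Set up several independent cultures for every line, dose and schedule, with antimony-only controls.
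2. At washout, record absolute viable counts alongside the ratios. Discard nothing on its score.
3. Wash at 1800 × g for 10 minutes and resuspend in drug-free growth medium at 26 °C.
4. Inspect weekly for motile promastigotes. At day 21, calculate cultures regrown divided by cultures washed for each condition.
5. Keep the negatives for six to eight weeks, because even antimony alone can be followed by a five-week wait. Record them as showing no regrowth by the last day checked.
6. If she needs to know whether waiting will deliver the sensitive samples, count viable cells in treated and control cultures, wash thoroughly and plate a limiting dilution. Score weekly for six to eight weeks and compare regrowth per viable cell plated. Catching up with the control indicates delay, while a persistent shortfall points to lasting failure.

She should budget one library per independently recovered culture she wants to analyse, and book the run only when those cultures are growing.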